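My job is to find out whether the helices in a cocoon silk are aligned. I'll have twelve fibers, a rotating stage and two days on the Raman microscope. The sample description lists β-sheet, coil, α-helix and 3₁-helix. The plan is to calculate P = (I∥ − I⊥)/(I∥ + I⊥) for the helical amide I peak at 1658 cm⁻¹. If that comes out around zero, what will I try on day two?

I notice that two structures on the list feed one measurement. A net value can be small because nothing is happening, or because its ingredients disagree. Worm lifespans pose that problem: a diet can reduce early deaths while late mortality runs level or the other way, and a test summed over the whole lifespan can miss the benefit.

Do my ingredients disagree? The calculated values say so, at +0.71 for axial α-helices and −0.73 for axial 3₁-helices. With similar intensities I'd get almost nothing, and might write "random" about well-aligned material. That is only the probable explanation for one silk's behavior, so I mustn't assume it for mine.

Amide III balances at a different mixture, which gives me a test. On day two I'll cover 1150–1750 cm⁻¹ and fit both polarizations with shared positions, widths and shapes, extracting P at 1266, 1241 and 1416 cm⁻¹. The β-sheets could polarize 1241 by themselves, so I'll infer orientation from 1266 and 1416, checking that 1266 survives changes to neighboring widths. I'll write "consistent with random" only if every helical band stays near zero with small error bars.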